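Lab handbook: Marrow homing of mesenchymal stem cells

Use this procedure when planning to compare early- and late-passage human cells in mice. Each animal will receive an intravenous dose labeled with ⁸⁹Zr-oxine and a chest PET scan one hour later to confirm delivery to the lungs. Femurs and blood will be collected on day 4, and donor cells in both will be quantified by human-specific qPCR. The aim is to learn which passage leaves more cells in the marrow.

Injecting labeled cells without a chelator is customary, but it misleads when bone or blood radioactivity stands in for cell number, because escaped ⁸⁹Zr is counted too. Such work needs deferoxamine. Here the numbers come from DNA, which loose metal does not inflate.

1. Inject and scan without chelator, since that is adequate for seeing cells lodge in the lungs.
2. Extract DNA from marrow and blood, and run it beside standards of known cell number to obtain absolute counts.
3. Divide by the cells injected to allow for dose differences, and compare the passages directly.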